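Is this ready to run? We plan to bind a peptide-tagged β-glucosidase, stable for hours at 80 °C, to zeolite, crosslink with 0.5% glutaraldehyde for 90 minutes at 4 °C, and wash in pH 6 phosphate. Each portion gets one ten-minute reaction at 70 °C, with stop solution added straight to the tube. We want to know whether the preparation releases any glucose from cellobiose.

Heat damage is the obvious worry, but your enzyme tolerates hotter and longer treatment than this.

You do have a reversibly attached layer meeting fresh liquid. Such layers can let go, and whatever is poured away then looks as though it was destroyed. After brief, cold crosslinking at 0.5%, an eluent strips off much of a peptide-bound enzyme, and stopping that can take about 10%.

For this to mislead you, though, released enzyme has to be separated from the reaction. The peptide withstands your phosphate washes, and afterwards nothing leaves the tube. Any enzyme that comes loose stays with the cellobiose, and your question doesn't depend on where it works.

So go ahead with 0.5%. For 100 µL, mix 2 µL of 25% stock with 98 µL of buffer, rotate for your 90 minutes, wash three times, and run the reaction as planned.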